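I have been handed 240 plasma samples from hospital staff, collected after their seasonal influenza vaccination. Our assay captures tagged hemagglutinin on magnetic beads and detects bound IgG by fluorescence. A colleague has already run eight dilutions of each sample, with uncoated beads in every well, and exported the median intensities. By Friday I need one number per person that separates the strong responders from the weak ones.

My instinct is to fit EC50s, but these curves may level off orders of magnitude apart. An EC50 only locates a curve's own midpoint, so it would flatter the low curves. I'll overlay them unscaled first. If their heights differ widely, I'll report log(hemagglutinin-bead signal / uncoated-bead signal) at about 1/100. That reading can still rank people on the flat part of their curves, unless they converge on one ceiling, which calls for further dilution. The evidence comes from one assay format, so I'll check a subset against an independent quantitative assay.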